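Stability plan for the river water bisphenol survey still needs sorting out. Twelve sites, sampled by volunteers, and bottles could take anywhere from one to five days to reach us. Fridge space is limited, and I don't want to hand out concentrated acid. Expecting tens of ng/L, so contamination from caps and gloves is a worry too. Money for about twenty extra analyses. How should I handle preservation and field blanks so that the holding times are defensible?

I'd skip acid, ship chilled, and test that arrangement over seven days. Biodegradation is the main risk, and it can matter within days in warm river water.

Supply baked 250 mL amber glass bottles with PTFE-lined caps, ice packs and nitrile gloves. Have volunteers record the time and avoid polycarbonate and till receipts. On arrival, log the temperature, add labeled standards and extract within a day. Freezing the dried SPE cartridges solves your fridge problem.

Spend twelve analyses on stability, using your most biologically active water, probably below a sewage outfall, spiked at about 100 ng/L. Run triplicates at day zero, day three chilled, day seven chilled and day seven at room temperature. Add the labeled standards only at extraction, or they will hide losses. Decide beforehand to accept, say, 80 to 120% of day zero for each bisphenol.

Use the other eight for four field blanks, two unopened trip blanks and two laboratory blanks. Field blanks should be tested clean water poured on site by different volunteers, including the slowest routes. Flag results below three to five times the blank level.

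Do the stability test before sampling. If only the warm bottles fail, flag warm arrivals as possible underestimates. If chilled ones fail too, use overnight couriers, or preload bottles with solid sodium bisulfate to reach pH 2 to 3, with eye protection supplied, and verify that instead.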